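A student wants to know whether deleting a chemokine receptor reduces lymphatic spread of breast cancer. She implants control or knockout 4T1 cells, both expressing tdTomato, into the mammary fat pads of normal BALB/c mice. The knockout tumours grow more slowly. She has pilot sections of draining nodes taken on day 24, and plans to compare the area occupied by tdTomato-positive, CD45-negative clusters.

In immunocompetent mice, tumour-derived tdTomato collects on follicular dendritic cells (FDCs) whether or not cancer cells reach the node.

**Question 1. Why could her rule hide a real effect?**

FDCs lack CD45 and form contiguous networks, so they qualify as clusters. Counting them adds area to both groups and pulls the ratio towards one.

**Question 2. How should she identify true deposits?**

She should stain at least three separated levels with CD21/35, IgD and DAPI, then exclude reticular signal on CD21/35-bright networks within the follicles that IgD outlines. CD169 and LYVE-1 on neighbouring sections reveal macrophages and lymphatics. Blinded to genotype, she counts only whole, nucleated cells with red cytoplasm and none of these markers. Percentage burden is 100 × summed confirmed tumour area / summed node area.

**Question 3. What is wrong with collecting everything on day 24?**

Smaller knockout tumours might seed fewer cells simply because of their size. She should harvest at matched primary sizes, noting each tumour's weight and the days elapsed.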